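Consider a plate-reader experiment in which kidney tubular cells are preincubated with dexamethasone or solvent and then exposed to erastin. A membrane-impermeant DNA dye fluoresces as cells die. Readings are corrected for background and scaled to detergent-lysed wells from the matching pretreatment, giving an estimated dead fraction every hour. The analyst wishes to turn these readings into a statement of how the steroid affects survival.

Let D(t) be the dead fraction and S(t) = 1 − D(t). Neglecting growth, S(t) = exp[−H(t)], where H is the death rate per living cell integrated up to time t. The survival ratio is therefore

R(t) = S_steroid(t) / S_solvent(t) = exp[H_solvent(t) − H_steroid(t)].

If dexamethasone multiplied the death rate by a constant, R would stay on one side of 1, and any endpoint would give the direction. However, it acts in two ways. Glutathione depletion should raise the rate, while receptor-mediated ferritin induction and reduced labile iron should lower it. When the first dominates early, R falls below 1. If the second later more than cancels the accumulated excess, R rises above 1, although no dead cell recovers. Integrating the curves lets these opposite differences offset each other.

It follows that R must be calculated per replicate at each reading, through extensive control death. Test the treatment-by-time interaction with repeated measures, and require supported effects on both sides of 1 before declaring reversal.

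The algebra permits crossing, but biological support comes from one line and iron's role remains inferred. Measure glutathione, ferritin, and labile iron in both phases, and check whether ferritin knockdown removes the late advantage.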